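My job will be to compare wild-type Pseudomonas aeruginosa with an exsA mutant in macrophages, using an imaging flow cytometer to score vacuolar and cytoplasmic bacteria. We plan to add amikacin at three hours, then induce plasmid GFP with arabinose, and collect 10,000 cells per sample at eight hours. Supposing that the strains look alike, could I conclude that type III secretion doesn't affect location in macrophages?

The usual objection is that dead bacteria stuck to cells will glow, but those killed before induction won't make GFP.

What bothers me more is that I would never see either strain without its label running. If a label suppresses a trait, a group that has the trait collapses onto one that lacks it. Some multicopy fluorescent markers do this in nematodes, almost removing a timing mutant's early skin ridges, possibly by diverting a necessary factor. Marked normal worms reveal nothing, having no early ridges to begin with.

My exsA mutant would be equally uninformative, since it has no secretion to suppress. Wild type is the vulnerable one. Arabinose induction of GFP can reduce its secretion and cytoplasmic spread, although the mechanism is unknown. I can only suspect the same in this macrophage assay, but a match could mean that I had removed the difference myself.

So I couldn't draw that conclusion. I'll give wild type GFP under a type III secretion promoter, and save 1% arabinose for the mutant. In a pilot I'll run wild type with each label, where interference should appear as less spread after induction. The reporter overlooks secretion-off bacteria and could exaggerate the gap, so I'll add inside/outside antibody staining of fixed samples before making claims about the whole population.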